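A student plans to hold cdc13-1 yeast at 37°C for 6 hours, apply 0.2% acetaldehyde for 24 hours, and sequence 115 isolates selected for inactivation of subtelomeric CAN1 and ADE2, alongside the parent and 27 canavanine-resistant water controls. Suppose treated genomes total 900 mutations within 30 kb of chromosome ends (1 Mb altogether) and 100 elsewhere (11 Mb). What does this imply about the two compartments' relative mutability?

We first put the counts on the same scale: 900 mutations per Mb near the ends against about 9 elsewhere, a 99-fold ratio.

Could selection have manufactured that? Requiring two inactive reporters guarantees about two mutations per isolate, or 230 altogether. Removing those leaves 670 per Mb, still about 74-fold. Selection also favours cells with extensive resection and linked mutation clusters, but even discarding half the subtelomeric mutations leaves 50-fold. To erase the difference, about 99% would have to be selection's doing, which is unlikely when cdc13-1 uncaps telomeres generally. Excluding the reporter-bearing end would check this using the same data.

Now we ask what counting per megabase assumes. It works best on unique, readily mapped sequence, whereas subtelomeres contain repeats. However, much of a 30 kb window is unique, the parent lets us remove pre-existing differences, and discarding ambiguous reads tends to undercount end mutations. The calculation also treats each compartment as uniform DNA. Here, resection at 37°C leaves variable stretches near the ends single-stranded, with exposed bases and no complementary strand for excision repair, so we are averaging over exposed and unexposed sequence.

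We can conclude that subtelomeric DNA is far more mutable under these conditions, with roughly 70 to 75 times the mutation density in these isolates after removing selected hits, most plausibly because it is single-stranded. That figure does not describe normally capped telomeres, and the water controls help establish how much of the damage is due to acetaldehyde.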